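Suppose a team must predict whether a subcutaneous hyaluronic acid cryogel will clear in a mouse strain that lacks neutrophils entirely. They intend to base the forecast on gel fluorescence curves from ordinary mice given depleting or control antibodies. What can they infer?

Signal falls as gel degrades, which requires the oxidase shared by neutrophils and macrophages. Depletion reduces implant neutrophils from N to roughly N/6. Equal curves therefore give rate(N/6) ≈ rate(N), whereas the forecast needs rate(0). The survivors might suffice, or macrophages might.

It follows that the team must count implant neutrophils, using intracellular Ly6G. If any remain, they should test oxidase loss and irradiation with marrow recovery. Since both also affect macrophages, neither isolates rate(0). They should measure clearance in the intended strain, verifying neutrophil absence throughout.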